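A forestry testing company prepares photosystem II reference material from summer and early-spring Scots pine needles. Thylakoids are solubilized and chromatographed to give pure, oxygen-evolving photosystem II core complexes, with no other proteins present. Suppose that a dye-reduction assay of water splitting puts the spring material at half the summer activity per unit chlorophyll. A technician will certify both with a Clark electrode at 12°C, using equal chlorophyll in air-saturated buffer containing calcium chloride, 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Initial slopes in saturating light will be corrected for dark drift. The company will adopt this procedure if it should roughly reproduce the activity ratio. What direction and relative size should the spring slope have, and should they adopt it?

A Clark electrode reports net oxygen exchange, whereas dye reduction reports electrons delivered to an acceptor. The two track each other when water is the electron source, the acceptor keeps up, and nothing else consumes much oxygen in the light. That last condition matters because dark drift correction cannot remove light-dependent uptake.

Early-spring pine gives some reason to examine it. In thylakoids from overwintering needles, oxygen reduction downstream of photosystem I, including through flavodiiron proteins, could offset weak evolution or even reverse the slope. But your material is purified photosystem II cores with no other proteins. Photosystem I, flavodiiron proteins and the terminal oxidase have all been removed, so those routes cannot operate. Damaged cores can consume a little oxygen through singlet oxygen chemistry or superoxide formation, but that should be small beside water splitting at half the summer rate, especially in initial slopes with plentiful acceptor.

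The acceptors suit this preparation. Phenyl-p-benzoquinone takes electrons from the quinone side of the complex, ferricyanide keeps it oxidized, and both concentrations are conventional. Calcium and chloride support the manganese cluster. Working at 12°C slows turnover in both samples, with no evident reason to penalize one substantially more, and air-saturated buffer still allows a rise in oxygen to be recorded.

Equal chlorophyll is also a fair basis. Seasonal differences in antenna size and antenna quenching are largely lost on purification, and saturating light minimizes what remains. Any inactive spring centres contribute chlorophyll without activity in both assays, so they lower both ratios alike.

Expect a positive spring slope, with oxygen rising at roughly half the summer rate after drift correction. I am confident of the direction and reasonably confident of the approximate ratio. The company should adopt the procedure as written.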